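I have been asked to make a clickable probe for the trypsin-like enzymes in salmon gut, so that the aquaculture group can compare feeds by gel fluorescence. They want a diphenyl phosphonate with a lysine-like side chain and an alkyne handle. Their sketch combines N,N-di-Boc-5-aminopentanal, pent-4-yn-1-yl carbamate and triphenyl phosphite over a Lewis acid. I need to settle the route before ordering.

I will change the aldehyde. A second Boc group should prevent cyclisation, yet this condensation still gives 5% or less, possibly because the Lewis acid removes one. With 5-azidopentanal I can expect about 60–70%, even alongside the alkyne. Precedent is limited, so I will pilot it behind a shield and never distil the azide. For triphenyl phosphite, I will use catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, without added reductants. Polymer-supported triphenylphosphine in THF, with water for hydrolysis, will release the amine in about 72 hours.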